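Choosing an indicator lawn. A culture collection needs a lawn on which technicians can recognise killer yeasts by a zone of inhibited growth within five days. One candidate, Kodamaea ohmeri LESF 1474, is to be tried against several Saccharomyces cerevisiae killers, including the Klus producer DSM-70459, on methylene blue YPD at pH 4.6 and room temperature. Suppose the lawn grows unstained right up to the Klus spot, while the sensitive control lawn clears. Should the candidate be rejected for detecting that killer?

Yes. A blank plate misleads when it is taken to mean that a yeast does not respond at all. This very pair later develops a white halo rich in elongated cells, without clearing, staining or detectable killing, so a study of responses would keep the plates.

The collection, however, needs visible inhibition within five days, and ordinary scoring measures precisely that. A later change in cell shape cannot make the lawn fit for the job. Record "no inhibition or staining at day five," discard the plates, and use the sensitive lawn for Klus.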